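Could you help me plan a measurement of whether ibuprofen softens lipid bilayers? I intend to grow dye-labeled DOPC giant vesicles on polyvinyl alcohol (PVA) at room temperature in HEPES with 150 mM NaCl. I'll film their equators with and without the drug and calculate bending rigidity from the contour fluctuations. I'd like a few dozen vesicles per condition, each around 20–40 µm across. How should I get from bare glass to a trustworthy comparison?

A rushed preparation could give you rigidities that reflect contact between vesicles or membrane damage. In your buffer, DOPC swells into crowded hemispheres anchored to the PVA, and the customary tap on the chamber releases them as dense clusters. A membrane pressed against its neighbors cannot fluctuate freely. Bath sonication is no rescue, since even a few seconds increases internal tubules, attached debris and the very fluctuations you want to measure.

The fourth step below therefore matters most.

1. Plasma clean the glass, spin coat it with 5% PVA of molecular weight about 145,000, and dry it at 50°C for 30 minutes.
2. Use a microsyringe to spread 5 µl of 1 mg/ml labeled DOPC evenly over a circle 22 mm across, giving about 1.3 µg/cm².
3. Dry under vacuum for at least two hours. Add 1 ml of your buffer and allow about an hour at room temperature, then look at the film under fluorescence.
4. Hold a pipette tip just above the film and gently move 200 µl of buffer in and out. Do not tap or sonicate. Expect free-floating vesicles of roughly 10–100 µm without visible defects, which covers the sizes you need.
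5. Transfer them with a cut tip to chambers coated with 3 mg/ml beta-casein.
6. Count single, clustered and defective vesicles before adding any drug, so that you don't later blame ibuprofen for flaws in the preparation. If a few clusters remain, pass over them. Dropping below 5 µl of lipid may only cost you yield.
7. Add drug or vehicle to portions of the same harvest, keeping osmolarity and solvent content matched.

Repeat with independent films, and calculate rigidity only from isolated, clean vesicles with measurable fluctuations, applying the same selection rules to both groups.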